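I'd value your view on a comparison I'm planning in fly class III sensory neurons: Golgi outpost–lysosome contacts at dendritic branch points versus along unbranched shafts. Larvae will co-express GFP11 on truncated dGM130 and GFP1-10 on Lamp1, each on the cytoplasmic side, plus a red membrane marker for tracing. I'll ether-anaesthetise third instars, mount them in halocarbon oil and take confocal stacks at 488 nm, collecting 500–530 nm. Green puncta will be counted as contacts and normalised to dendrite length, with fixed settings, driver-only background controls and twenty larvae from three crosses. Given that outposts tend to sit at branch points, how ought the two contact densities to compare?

Let's start with what makes a green spot. GFP11 is a short peptide with no chromophore, and GFP1-10 is essentially dark alone, so isolated fragments are unlikely to give countable puncta. We have put both on cytoplasmic faces, where they can meet when the organelles come close.

Could they meet another way? Newly made Lamp1 passes through the Golgi, so some complementation could occur on a single membrane, and our driver-only larvae would miss it. Complementation is also effectively irreversible, so a spot can outlast an encounter or hold it together. These errors needn't cancel, because they follow the outposts. However, we expect most Lamp1 to be processed in the soma, and the dendritic pool to sit mainly on endosomes and lysosomes. Some inflation is plausible, but reversing the comparison would require a strong excess of misleading spots in shafts, which we have no reason to expect. Checking a subset with independent organelle markers would tell us what fraction have both partners present.

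Next, what else differs between our two regions? A micrometre of branch point holds more cytoplasm and membrane than a micrometre of thin shaft, so dividing by length doesn't equalise opportunities to meet. Extra volume could also lift diffuse background, though that should add few discrete puncta. More importantly, branch points hold more outposts. If they had three times as many per micrometre, we would expect roughly three times the contacts with identical behaviour per outpost. That is a real difference in density, and it only misleads if we call it a greater tendency to make contact.

So we should expect a higher density of contact puncta at branch points than along shafts, using a fixed length window around each junction. We can read that as where outposts and lysosomes have met or remain associated. To claim that each outpost is more likely to contact a lysosome there, we would also need to count total outposts.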